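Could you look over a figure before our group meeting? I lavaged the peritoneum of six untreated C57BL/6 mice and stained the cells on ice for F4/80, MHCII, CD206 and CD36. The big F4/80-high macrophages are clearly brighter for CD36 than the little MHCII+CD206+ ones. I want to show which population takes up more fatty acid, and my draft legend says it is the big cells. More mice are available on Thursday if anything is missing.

Hold that legend, because you should expect the opposite order. The small MHCII+CD206+ cells take up more despite their dimmer stain. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, so staining on ice can undercount the receptor available during uptake.

On Thursday, give the cells 5 µM BODIPY C16 with 5 nM TMRM in RPMI containing 0.5 mM BSA for 20 minutes at 37 °C. Wash cold, stain, and compare subsets within each mouse. For supporting evidence, use intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which follow uptake here while size does not.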